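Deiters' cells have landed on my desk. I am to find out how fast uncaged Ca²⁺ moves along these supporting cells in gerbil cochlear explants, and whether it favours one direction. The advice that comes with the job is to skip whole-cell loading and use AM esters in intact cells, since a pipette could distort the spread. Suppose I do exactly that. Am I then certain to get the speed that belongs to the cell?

No. I am certain to avoid pipette exchange, but AM loading leaves me with unknown concentrations of cage and dye, both of which bind Ca²⁺.

It is still the right default. In outer hair cells of young rats and mice, apex-to-base spread is about three times slower after whole-cell loading than in intact, AM-loaded cells, and responses are much smaller. For gerbil Deiters' cells, I should treat loading as a possible influence on spread. The large responses in intact hair cells probably saturate the dye, which could inflate speed and conceal a directional difference, so I will watch for flat-topped traces in mine.

My procedure will be as follows.

1. I will make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO, diluting them just before use to 20 µM in DMEM with 250 µM sulfinpyrazone.
2. I will incubate the explants at 37°C for 40 min, rinse three times in L-15 and image straight away at 22–24°C, rejecting swollen or blebbing cells.
3. I will excite at 470/40 nm and collect at 525/50 nm, moving to the confocal if the background demands it.
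4. I will aim a 355 nm spot, about 5 µm across, at either end of the cell and flash for 5–150 ms.
5. I will compute ΔF/F₀ for every pixel, plot it against axial position and time, and take speed from the advance of the front.

If the responses plateau, I will turn the flash down until they are clearly smaller. Should saturation be inflating the speed, I expect the weaker responses to travel more slowly, and any change means I report speed against response amplitude. I will order the two esters and measure both directions in unpatched Deiters' cells.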